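Chromatin immunoprecipitation is meant to tell us where a protein sits on DNA. You fix it in place, fish it out with an antibody, and identify the attached DNA. Some occupied sites go missing, possibly because neighbouring machinery interferes, and a second version of the method misses largely the same ones. Keep the vulnerable step, and you keep the mistake.

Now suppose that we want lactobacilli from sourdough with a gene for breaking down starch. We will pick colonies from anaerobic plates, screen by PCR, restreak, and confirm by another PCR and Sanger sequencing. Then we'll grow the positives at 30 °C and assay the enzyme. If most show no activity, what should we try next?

Notice that our confirmations retain the original step, so they can retain its error. The second PCR is our second binding map, and the sequence is only a reading of its product. This time the danger is seeing too much, since a trace of template would pass throughout. We might study why a gene is silent in cells that don't have it. In staphylococci, such traces can withstand five rounds of colony purification. For lactobacilli, that is a suspicion to test.

So before changing the medium, ask whether the gene is there, because a recurring band with the right sequence hasn't told you. Measure it by qPCR against a single-copy chromosomal gene, using quantified standards, a noncarrier and a blank. Carriers should give about one copy per genome or more, and traces around a thousandth or less. Troubleshoot expression only in the first group.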